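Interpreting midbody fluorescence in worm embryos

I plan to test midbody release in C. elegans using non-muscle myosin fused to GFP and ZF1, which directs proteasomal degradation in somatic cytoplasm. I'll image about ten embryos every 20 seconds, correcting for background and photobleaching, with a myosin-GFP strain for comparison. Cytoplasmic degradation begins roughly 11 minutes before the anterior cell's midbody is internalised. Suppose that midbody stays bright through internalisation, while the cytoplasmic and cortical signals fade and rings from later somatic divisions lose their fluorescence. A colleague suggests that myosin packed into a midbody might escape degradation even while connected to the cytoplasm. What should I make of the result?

ZF1 is recognised by ZIF-1, an adaptor that recruits a ubiquitin ligase and sends the whole fusion protein to the proteasome. This machinery works in the somatic cytoplasm and cannot cross a membrane. Tagged myosin in a midbody still open to either daughter should therefore be vulnerable, whereas myosin in a midbody severed on both sides is protected, both outside the cell and after engulfment.

Timing makes the experiment informative. Degradation starts about 11 minutes before internalisation, giving you roughly 33 frames in which a connected midbody could dim. The fading cytoplasm and cortex show that degradation is effective, while the myosin-GFP strain shows how bright the midbody should remain without it.

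For your colleague to be right, packing would have to block nearly all access to the tag, and also prevent exchange with the depleted cytoplasm, throughout that interval. Loss from the cortex and later rings shows that assembling into actomyosin structures does not in itself preserve the signal. Those are imperfect comparisons, since they turn over faster than a mature midbody and later rings draw on an already depleted pool. Still, midbody myosin lies mainly in the ring beneath the membrane, outside the dense microtubule core, and ubiquitin-dependent degradation can extract subunits from stable complexes. Packing could plausibly slow the loss, but is a less likely explanation for a signal that holds up as well as the control's.

I would read the result as good evidence that the midbody is sealed off from both daughters before internalisation, supporting release followed by engulfment. It does not time the individual cuts. If you need to exclude packing formally, delaying abscission by depleting TSG-101 should make the same midbody fade. The interpretation to report from your result is that the midbody was most likely released before it was taken up.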